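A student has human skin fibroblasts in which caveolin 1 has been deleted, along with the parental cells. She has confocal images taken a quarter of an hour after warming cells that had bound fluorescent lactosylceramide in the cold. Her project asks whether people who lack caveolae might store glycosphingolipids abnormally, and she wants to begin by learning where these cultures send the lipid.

Delivered lipid equals delivery rate summed over time. Caveolae bud slowly, so their early contribution is probably swamped by other routes. A cold pulse also fixes the supply, however long the chase. Revealing missorting therefore calls for continuous excess: give 5 µM albumin-complexed probe for 3 hours at 37 °C, wash, and chase for 1 hour. Compare lysosomal over whole-cell fluorescence, keeping 15-minute uptake as a control expected to match. Evidence comes from mouse fibroblasts and laboratories disagree, so check human cells by varying dose and loading time separately.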